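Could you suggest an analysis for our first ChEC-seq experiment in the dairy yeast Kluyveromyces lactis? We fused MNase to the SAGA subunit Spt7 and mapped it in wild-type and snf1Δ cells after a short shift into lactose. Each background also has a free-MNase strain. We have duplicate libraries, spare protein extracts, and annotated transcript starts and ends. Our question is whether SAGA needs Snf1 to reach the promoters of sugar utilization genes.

Begin by blotting those extracts for both MNase proteins and overlaying the depth-scaled controls. Losing Snf1 could alter expression of free MNase or its access to chromatin. Dividing by that control would then manufacture a change in SAGA binding, which equalizing read depth would not prevent.

If the blots or controls differ between backgrounds, use each gene's own end as its reference, since both regions experienced one digestion. Support for this is limited and comes from Saccharomyces, so first verify that your gene ends are accessible, lack Spt7, and are not selectively altered by the deletion. Otherwise, do not use them.

Count signal over the 500 bp preceding each transcript start (U) and the 500 bp centered on its end (T). Scale to counts per million, average concordant duplicates, and take log2(U/T). Subtract the wild-type score from the mutant score and assess your sugar genes as a group.

Give free MNase the same score in a separate panel, keeping it out of the fusion calculation. It should stay low and steady. Confirm any apparent Snf1 dependence by ChIP, particularly if Spt7 abundance falls.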